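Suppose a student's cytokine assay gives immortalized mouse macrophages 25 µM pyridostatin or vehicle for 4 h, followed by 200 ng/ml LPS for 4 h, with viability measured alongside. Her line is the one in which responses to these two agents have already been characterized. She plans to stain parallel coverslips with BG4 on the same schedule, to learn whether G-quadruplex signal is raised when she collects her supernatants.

**1. When does copying a cytokine assay hide pyridostatin's effect on BG4 staining?**

In this line, LPS given before or with pyridostatin abolishes the rise. Such assays need ligand alone compared with vehicle in unstimulated cells to demonstrate activity.

**2. Does that apply here?**

No. Her cells receive pyridostatin 4 h before LPS, and the rise survives in that order.

**3. What should she compare?**

She is asking whether the signal is raised, so parallel coverslips answer her directly. She should stain as planned, comparing pyridostatin followed by LPS with vehicle followed by LPS.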